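A hasty reader of Raman spectra can call a crystalline drug amorphous. One band in the precipitate matches the melted drug, but an unfamiliar crystal form can have a band there too. Whole spectra and a test for crystalline order distinguish them.

Likewise, a magnetic resonance peak assigned to myo-inositol in brain probably comes mostly from glycine in mouse lumbar cord, so myo-inositol's other resonances must be checked. In both cases, one position is trusted to identify something when two things can occupy it.

**Exercise**

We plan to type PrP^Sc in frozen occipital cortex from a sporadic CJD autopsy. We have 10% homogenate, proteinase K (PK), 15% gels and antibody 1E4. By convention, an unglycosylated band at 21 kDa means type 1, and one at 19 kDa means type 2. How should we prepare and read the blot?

**Solution**

Here too, identity rests on position, so anything migrating alongside the familiar species inherits its name. The 19 kDa band, like the shared spectral peak, has another source. Limited evidence shows that type 1 can produce it with 1E4 after 5–10 µg/ml PK, possibly because the antibody favors a short, easily digested fragment. Underdigestion can therefore make the fragment look smaller, and type 1 look like type 2.

Digest equal aliquots with 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C. Include type 1, type 2 and non-CJD controls, and a parallel 3F4 blot. Assign type from the band persisting above 25 µg/ml, normally at 50 or more, where the controls read 21 kDa, 19 kDa and blank.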